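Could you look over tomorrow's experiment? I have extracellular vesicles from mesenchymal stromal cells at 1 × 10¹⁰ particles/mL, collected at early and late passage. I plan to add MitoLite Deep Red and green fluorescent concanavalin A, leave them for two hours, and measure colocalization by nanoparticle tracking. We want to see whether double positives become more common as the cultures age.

Stagger the additions. Although the dyes have different targets, adding concanavalin A at the same time can almost eliminate MitoLite detection. Give MitoLite about an hour alone, dark and at room temperature, then add concanavalin A without washing for the second hour. This timing is provisional, so run matched single stains. In each channel, divide fluorescent counts by scatter counts and compare the dual stain with its single stain. If the shortfall exceeds replicate variation, extend the first incubation or use less concanavalin A before comparing passages.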